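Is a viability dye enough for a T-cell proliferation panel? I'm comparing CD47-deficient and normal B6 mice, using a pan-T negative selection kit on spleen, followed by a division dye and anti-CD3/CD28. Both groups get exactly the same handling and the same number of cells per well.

Most people treat the kit's output as T cells, but identical handling can yield different mixtures. Cocktails that remove NK cells through CD49b, CD11b and B220 miss immature ones, which are more abundant in CD47-deficient spleens. These also divide in your cultures, especially the knockout ones.

Stain both genotypes for CD3, CD4, CD8 and NK1.1 after isolation and again at readout. Compare CD3−CD4−CD8−NK1.1+ frequencies, and measure division only in NK1.1-negative CD4+ and CD8+ cells. How much this changes results is poorly documented, so check it against your ungated values.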